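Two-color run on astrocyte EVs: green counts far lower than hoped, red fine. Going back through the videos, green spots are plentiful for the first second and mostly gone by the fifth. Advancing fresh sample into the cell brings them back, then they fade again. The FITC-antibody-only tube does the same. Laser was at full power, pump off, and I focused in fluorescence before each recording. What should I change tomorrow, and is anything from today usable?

The FITC is photobleaching. With the pump off, the same particles sit in a full-power beam, and focusing in fluorescence bleaches them before you record. Tomorrow I'd make these changes:

1. Focus in scatter, switch to fluorescence, then advance fresh sample immediately before recording.
2. Run the pump slowly, if your instrument tracks under flow, so that particles are replaced before they fade. Otherwise, take many captures of about a second, advancing between them.
3. Lower the laser power, trying 25 to 50% first, and raise camera gain to compensate. Use pulsing or shuttering if available, and record green first.
4. If it still fades, switch to an Alexa Fluor 488 conjugate, which is much more photostable.

Plot spots per frame on a test video, and go ahead once the trace is roughly flat.

Your antibody-only tube also needs attention. If it shows distinct spots, those are probably aggregates that could be counted as EVs. Spin the antibody at about 17,000 g for 10 minutes, use the top portion, and rerun that blank.

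Today's red and any scatter data are usable if their counts are steady and controls are clean. Don't report the green concentrations or green-to-red ratios. You can compare the first second of each video with the same window in the antibody-only tube, but treat any excess as qualitative evidence of labeling.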